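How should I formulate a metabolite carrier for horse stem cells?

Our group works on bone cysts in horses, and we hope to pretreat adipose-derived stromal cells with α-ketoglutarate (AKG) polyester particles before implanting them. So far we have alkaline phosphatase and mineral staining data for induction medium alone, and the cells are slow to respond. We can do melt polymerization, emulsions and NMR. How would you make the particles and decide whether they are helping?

Most people would start with 1,10-decanediol, reasoning that slow cells need slow release, and then confirm that the liberated diol stays below its toxic level. Both moves can mislead you.

The maximum diol in mM is the dose in µg/mL divided by 284 for decanediol polymer, or 256 for octanediol polymer. At 142 µg/mL you would get 0.5 mM decanediol, about half the level that begins to hinder pre-osteoblast growth. Yet decanediol particles can suppress differentiation below that threshold, possibly because they are engulfed and release their diol inside the cell. They also aggravate the response of stimulated macrophages. Particles made with the better-tolerated 1,8-octanediol enhance differentiation and hardly alter that response. Getting the diol right determines whether you help or harm.

Combine AKG and octanediol in equal masses and stir the melt for 36 hours under vacuum at 120 °C, catalyst-free. You should get about 11–12 kDa. Precipitate it from dichloromethane into methanol. For a stronger effect, add 6 kDa polyethylene glycol to the melt, matching the AKG mass, and precipitate from methanol into water instead. Use the 3.65 ppm proton signal to look for about 13% by weight, since too much gives a water-soluble product.

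Next, disperse 50 mg of polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenization yields particles around 1 µm, which you should titrate around 60 µg per well in 24-well plates. Probe sonication for two minutes yields ones about ten times smaller, which tend to work better. Titrate those around 20–30 µg.

Equine cells may rank the diols differently, so expose yours to both free diol and particles. Proceed only if enzyme activity and mineral exceed untreated, diol-only and size-matched PLGA cultures, and examine macrophages with and without lipopolysaccharide. Bone repair by the particles alone remains unproven.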